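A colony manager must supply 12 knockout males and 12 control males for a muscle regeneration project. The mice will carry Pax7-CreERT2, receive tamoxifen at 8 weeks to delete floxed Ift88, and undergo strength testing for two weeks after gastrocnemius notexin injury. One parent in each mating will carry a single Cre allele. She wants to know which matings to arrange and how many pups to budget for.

**Which controls must she produce?**
She needs Cre-positive +/+ littermates, also given tamoxifen. Heterozygotes have intermediate stem cell ciliation and strength recovery here, so including them among controls dilutes the knockout effect.

**Which mating supplies them?**
Crossing flox/+ with flox/+ does. The cheaper flox/flox by flox/+ mating yields no +/+ pups.

**How many pups are needed?**
Each required group makes up 1/4 × 1/2 Cre-positive × 1/2 male, or 1/16 of births. She should budget 12 × 16 = 192 pups plus a margin for chance, and list heterozygotes separately.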